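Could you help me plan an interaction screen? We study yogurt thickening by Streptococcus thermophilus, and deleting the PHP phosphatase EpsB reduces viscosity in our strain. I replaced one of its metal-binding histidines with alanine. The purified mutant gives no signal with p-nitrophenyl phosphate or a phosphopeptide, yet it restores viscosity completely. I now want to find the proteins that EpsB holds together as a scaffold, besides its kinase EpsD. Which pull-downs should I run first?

Hold the pull-downs until you have tested the mutant on EpsD. An enzyme that fails on both artificial substrates can still dephosphorylate its partner, which would explain your rescue without any scaffold.

Incubate autophosphorylated EpsD for two hours with mutant, wild type, or buffer. Blot for phosphotyrosine and total EpsD, and divide each ratio by the buffer ratio. An inactive mutant stays near one while wild type falls. Test a catalytic arginine-to-alanine mutant alongside. Start the screen if a mutant that passes restores viscosity while cellular EpsD remains hyperphosphorylated.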